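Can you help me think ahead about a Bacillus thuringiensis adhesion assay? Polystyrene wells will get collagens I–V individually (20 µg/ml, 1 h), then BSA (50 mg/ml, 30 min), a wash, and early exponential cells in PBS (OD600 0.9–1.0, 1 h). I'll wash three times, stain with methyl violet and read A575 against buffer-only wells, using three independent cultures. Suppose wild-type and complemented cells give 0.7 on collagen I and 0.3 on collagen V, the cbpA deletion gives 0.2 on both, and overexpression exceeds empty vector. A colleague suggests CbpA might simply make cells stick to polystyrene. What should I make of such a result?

Let's start with what A575 measures: dye retained by cells and anything else left in the well. Could collagen I itself hold more stain? We have the deletion reading 0.2 on both coatings, so neither coating stain nor general background explains the gap.

Now let's draw what we'd see if CbpA only gripped polystyrene. Every well has the same plastic and the same heavy BSA block, so we'd expect a similar CbpA-dependent gain on both collagens. Instead we get 0.5 on collagen I and 0.1 on collagen V. To rescue the plastic explanation, collagen I wells would need roughly five times as much accessible plastic after blocking. Coating efficiencies can differ, but 50 mg/ml BSA should cover the gaps in either, making that unlikely. Clumping could amplify the signal, but we'd still need something to favour attachment to collagen I.

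We can therefore read this as CbpA promoting adhesion to immobilised collagen, with a clear preference for the type I coating over type V, backed by complementation and overexpression. General stickiness could explain at most about the 0.1 seen on collagen V, and a BSA-only well with cells would tell us whether that small part is real collagen adhesion. Showing that CbpA itself contacts collagen would take purified protein.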